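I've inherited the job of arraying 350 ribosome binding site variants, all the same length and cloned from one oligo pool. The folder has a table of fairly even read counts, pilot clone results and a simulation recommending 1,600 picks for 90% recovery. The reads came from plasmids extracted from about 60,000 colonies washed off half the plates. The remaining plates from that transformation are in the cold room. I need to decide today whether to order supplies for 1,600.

These reads came from plated colonies, far more than I'll pick, from the very transformation I'll use. Had they come from the amplified oligos, I'd treat 90% as a best case, since cloning can deplete designs beyond the practical reach of extra picking. Here any such change is already in the counts.

The usual simulation therefore applies. It amounts to averaging 1 − (1 − u·p·q)^N over all 350 variants, with read frequency p, the pilot's usable fraction u and perfect fraction q, and N picks. I'll order supplies for 1,600.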